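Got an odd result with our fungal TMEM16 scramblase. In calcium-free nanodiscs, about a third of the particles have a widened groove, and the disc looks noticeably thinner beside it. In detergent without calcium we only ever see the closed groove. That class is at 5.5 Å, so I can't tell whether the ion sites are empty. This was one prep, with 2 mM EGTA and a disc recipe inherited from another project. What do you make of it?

My best bet is that the disc favors the widened groove, which could give you a real calcium-free opening. Check the inherited recipe first, since short lipids such as DMPC, a tight scaffold or too little lipid could shift the equilibrium. A long, high-melting lipid such as DSPC wouldn't clear the recipe, because it may also give thin, underfilled discs when assembled cold. However, these scramblases thin membranes themselves, so the thinning could be either cause or consequence.

Next comes a classification artifact, with particles sorting by disc shape. Symmetry-expand in C2, subtract the belt and classify protomers without alignment, then reconstruct from a low-pass-filtered closed reference. Believe the class if TM4 and TM6 separate in both half maps.

Residual calcium is less likely with 2 mM EGTA at pH 7.5 to 8, although chelation weakens sharply below pH 7. Compare TM6 with calcium-bound and apo structures, since its position should be readable even when ions aren't.

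For the next prep, keep 5 mM EGTA at pH 8 throughout and split the protein between the inherited recipe and 7:3 DOPC:DOPG in the same scaffold, with a 0.5 mM free calcium sample as your reference. If the widened fraction follows the lipid, test calcium-free scrambling in matching liposomes, remembering that thin membranes can support scrambling with a closed groove. If it doesn't, try a larger scaffold such as MSP2N2. A calcium-site mutant that still widens would settle the ion question without better resolution.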